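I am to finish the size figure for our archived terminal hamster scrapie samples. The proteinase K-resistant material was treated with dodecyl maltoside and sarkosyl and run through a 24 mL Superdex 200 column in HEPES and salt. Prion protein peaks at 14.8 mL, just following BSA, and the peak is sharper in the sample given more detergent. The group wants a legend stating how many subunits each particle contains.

Detergent-treated prions can elute near BSA while sedimenting as far larger particles. They probably bind the matrix in detergent-free buffer until trailing micelles release them, and extra detergent can sharpen that misleading peak. I therefore cannot convert 14.8 mL into subunits.

With terminal, protease-resistant material I expect hundreds of kilodaltons to several megadaltons, as estimates vary by lab. Early-infection brain or fresh in vitro amplification products could really be mostly small oligomers. Not every lab sees the same behavior, so I need to check ours.

1. I will assay the whole run, from before the void to well after the micelles, using volumes as labels.
2. I will run detergent alone at the sample's concentration. Any scattering peak it reproduces cannot be assigned to protein. Micelles, estimated as (total detergent − critical micelle concentration) / aggregation number, may outnumber particles ten thousandfold.
3. I will put both detergents in the eluent. A shift to roughly 9–13 mL suggests adsorption, and I shouldn't assume reassembly.
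4. I will give most care to the decisive test, sucrose velocity gradients of the load and peak beside monomer and size standards. One will contain detergent, and sample density will match the top layer to avoid reaggregation at an interface. Small oligomers will linger near the top.
5. I will assay fractions before and after 300 kDa ultrafiltration, treating losses as corroboration because the membrane may adsorb protein.
6. I will do fixed-time, gradient-free spins at several forces to locate a top-to-bottom supernatant concentration ratio of 0.5. The standards' log mass versus log force line gives an extrapolated mass, probably biased low by shape and lipid.

The provisional legend is "size undetermined, probably large multimers". Should the gradients contradict the column, I will substitute their bound and list source, stage and standards. A minor oligomer population would still be possible.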